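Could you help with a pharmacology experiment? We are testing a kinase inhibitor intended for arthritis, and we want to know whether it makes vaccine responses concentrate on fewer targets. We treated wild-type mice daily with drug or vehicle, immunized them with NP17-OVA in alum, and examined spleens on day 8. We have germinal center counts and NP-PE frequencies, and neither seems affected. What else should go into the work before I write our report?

I would repeat the immunization with less hapten. NP17-OVA gives NP binders such an avidity advantage that the vehicle response is already narrow. Your drug could promote narrowing and have almost nothing left to remove.

1. Prepare lighter conjugates. Add 100 mM NP-OSu in DMSO to 10 mg/mL OVA in pH 8 carbonate buffer at molar ratios near 1:1, 5:1 and 10:1. Leave overnight at room temperature, clear the precipitate and dialyze into PBS.

2. Calculate loading as (A430/4230)/(A280/30590). About 3 NP per OVA should put OVA binders ahead, and about 9 should put NP binders ahead.

3. Try every batch in untreated mice, injecting 100 µg intraperitoneally, mixed 1:1 with alum. Examine day 8 spleens and keep two conjugates with opposite winners and clearly visible losers. This choice matters most.

4. Give each conjugate to drug and vehicle groups on that schedule.

5. Make fresh tetramers from OVA bearing about one biotin and streptavidin-PE, at 4.1:1 by moles, for two hours on ice. Measure tetramer and NP-PE binding in separate tubes, gating live B220+ Fas+ GL7+ cells.

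6. Compare treatments using each animal's OVA/NP ratio for the lighter conjugate and NP/OVA ratio for the heavier one. Include both frequencies, their sum and germinal center size.

A drug that sharpens dominance should raise both ratios. If the same specificity gains each time, suspect a repertoire or antigen-specific effect. Check naive precursor frequencies and serum IgG1 against both targets, and verify by ELISA that coupling has left OVA epitopes accessible.

Support for this design comes from a single gene at day 8, so confirm any drug effect with independent batches. The ratios may reflect events before germinal center entry and say nothing about sequence diversity or later selection. To ask whether the kinase acts within B cells, delete it specifically there.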